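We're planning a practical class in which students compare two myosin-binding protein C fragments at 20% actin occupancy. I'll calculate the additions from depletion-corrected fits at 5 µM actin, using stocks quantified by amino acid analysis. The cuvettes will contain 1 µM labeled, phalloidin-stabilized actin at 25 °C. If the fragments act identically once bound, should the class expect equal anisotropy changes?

Inaccurate stock concentrations would be most people's first thought, but amino acid analysis answers that. The weaker link is setting a target with a calibration made at a different concentration. Fitted binding constants can be local descriptions, so samples that match on paper may differ in the tube.

Your 20% is such a paper value. At 1 µM actin, one fragment could be near 20% and the other nearer 10%. Students would then see a smaller change and wrongly infer a less effective molecule. This kind of shortfall is unexplained and sparsely documented, so I can't predict whether either of yours will show it.

Expect equal changes only at equal measured occupancy, which depletion correction alone cannot guarantee. Before the class, cosediment a titration of each fragment with 1 µM actin, using the cuvettes' label, phalloidin, buffer and temperature. Use 200 µl reactions to get measurable pellets. Read from each curve the addition that gives 20%, and put those amounts in the handout.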